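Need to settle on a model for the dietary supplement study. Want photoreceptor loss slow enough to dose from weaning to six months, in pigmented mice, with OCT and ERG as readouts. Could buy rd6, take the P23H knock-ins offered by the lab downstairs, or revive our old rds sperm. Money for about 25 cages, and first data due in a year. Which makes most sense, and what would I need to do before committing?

I'd take the P23H knock-ins and study heterozygotes. They're next door, decline measurably over six months, and a homozygote crossed to C57BL/6J gives entirely usable litters. Loss is fairly brisk early, so dose promptly at weaning.

Choose rd6 instead if your supplement targets the RPE or lipid handling, or you want gentler early loss. In that case, also sequence Pde6b exon 13 in the founders and breed only noncarriers of rd10, which rd6 stock can carry. The rd1 assay misses it, and homozygotes lose their photoreceptors by about six weeks. Reviving rds would cost three months or more before colony expansion.

Before committing, get the neighbors' OCT and ERG data to confirm the window and calculate group sizes. Check pigmentation, background, rd1, rd8 and Rpe65 Leu450Met, plus transfer and protocol approvals.

Budget roughly five breeding cages and 16 study cages, using a matched control diet. Cages are your replicates for dietary dosing, so favor two or three mice each. Breeding by month two leaves time for analysis.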